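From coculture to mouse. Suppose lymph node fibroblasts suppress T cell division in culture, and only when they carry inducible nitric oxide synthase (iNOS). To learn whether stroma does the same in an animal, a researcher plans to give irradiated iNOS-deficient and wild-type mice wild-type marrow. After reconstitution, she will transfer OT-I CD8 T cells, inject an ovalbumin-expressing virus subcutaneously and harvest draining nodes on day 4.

Most people would first compare OT-I counts between hosts and call the difference proliferation. However, counts also reflect recruitment, and these deficient hosts fail to trap lymphocytes. Their specific counts fall far below controls, whereas intact knockouts reach about twice wild-type numbers.

Give every chimera group uninfected controls, and divide infected by uninfected total node cells. Compare that swelling between hosts, then check whether each OT-I effect points the same way as in intact knockouts. Where swelling fails, report the stromal role as unresolved, and try fibroblast-specific deletion without irradiation.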